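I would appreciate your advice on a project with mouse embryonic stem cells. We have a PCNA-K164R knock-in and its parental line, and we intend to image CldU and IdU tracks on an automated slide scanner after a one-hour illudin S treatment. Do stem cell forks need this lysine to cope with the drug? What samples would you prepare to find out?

Prepare both genotypes with CldU, then drug or vehicle, then IdU either immediately or after 3 h in drug-free medium. Let the scanner accept separated colors.

The customary immediate pulse could mislead you. In a human fibroblast line, this mutation causes only slight shortening then, whereas 3 h after washout IdU tracks are significantly shorter than CldU tracks in the mutant alone. Stem cells may run to another clock, so a negative means little until a deficient control responds. Keep the delayed pulse unless both timings distinguish your genotypes equally clearly.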